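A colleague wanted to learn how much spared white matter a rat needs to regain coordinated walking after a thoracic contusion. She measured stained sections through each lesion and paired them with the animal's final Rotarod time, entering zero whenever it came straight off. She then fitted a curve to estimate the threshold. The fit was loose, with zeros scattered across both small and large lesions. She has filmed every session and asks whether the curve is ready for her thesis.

Most people would first delete the zeros and refit, but that removes the truly disabled rats that locate the threshold. Keeping them all is also unsafe, because a capable rat that never tried makes ample tissue look insufficient.

She should write down an attempt criterion, forepaw grasp with effort to stay on, and her analysis rule before reopening the films. As the criterion is unvalidated, two raters blind to histology should apply it. She should fit attempted trials, retaining inability zeros, then refit with refusals as zeros and report whether the threshold moves.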